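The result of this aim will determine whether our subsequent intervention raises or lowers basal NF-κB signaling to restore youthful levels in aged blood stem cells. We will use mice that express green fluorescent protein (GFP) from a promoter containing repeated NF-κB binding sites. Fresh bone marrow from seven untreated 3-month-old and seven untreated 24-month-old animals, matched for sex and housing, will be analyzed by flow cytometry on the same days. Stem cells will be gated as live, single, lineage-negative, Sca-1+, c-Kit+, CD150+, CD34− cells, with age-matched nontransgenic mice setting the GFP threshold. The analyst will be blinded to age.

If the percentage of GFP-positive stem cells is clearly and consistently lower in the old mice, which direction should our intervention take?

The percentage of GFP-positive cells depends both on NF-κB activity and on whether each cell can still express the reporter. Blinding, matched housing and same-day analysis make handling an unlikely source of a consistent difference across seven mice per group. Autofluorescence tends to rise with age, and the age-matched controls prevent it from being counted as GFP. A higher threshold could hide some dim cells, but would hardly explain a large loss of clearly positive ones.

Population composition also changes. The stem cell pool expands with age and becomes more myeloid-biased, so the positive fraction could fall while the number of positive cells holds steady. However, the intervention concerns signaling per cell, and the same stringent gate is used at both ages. Does an identical gate make the positive fraction a measure of signaling per cell? It would have to retain activated cells equally at both ages. Inflammatory signals can push stem cells to differentiate, so if activated old cells gain CD34 or lose CD150 sooner, they vanish from the count. Halving the time they spend in the gate would roughly halve a small positive fraction with no change in activation rate.

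The percentage also ignores everything below threshold. Weak, chronic signaling could rise across most old cells while bright cells become rarer. Both effects are only possibilities here, but either could operate with a fully inducible reporter, so a stimulation test would not exclude them. The inflammation that accompanies aging gives further reason to doubt a real decline.

This result clearly cannot justify raising NF-κB. Measure nuclear p65 and endogenous targets such as Il6 in fresh stem cells of both ages, regardless of GFP, and let those set the direction. Lowering is more likely to be right, but remains provisional.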